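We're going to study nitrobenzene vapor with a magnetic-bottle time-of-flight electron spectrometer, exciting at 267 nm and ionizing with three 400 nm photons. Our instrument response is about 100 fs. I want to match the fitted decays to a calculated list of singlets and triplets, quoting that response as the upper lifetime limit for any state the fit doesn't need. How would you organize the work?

Add broadband transient absorption before quoting those limits. Your bottle collects electrons differently from an imaging spectrometer, but it relies on the same ionization, and imaging with that probe misses a 4–6 ps step that nitrobenzene shows in solution. One possible reason is a triplet whose preferred cation state lies too high. Pump roughly 10 mM solutions in hexane and isopropanol at 267 nm, probe across 340–750 nm, and look for blue absorption falling as red absorption grows. Report those times as solution values, and list the absent gas-phase states as undetected, with no lifetime limit.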